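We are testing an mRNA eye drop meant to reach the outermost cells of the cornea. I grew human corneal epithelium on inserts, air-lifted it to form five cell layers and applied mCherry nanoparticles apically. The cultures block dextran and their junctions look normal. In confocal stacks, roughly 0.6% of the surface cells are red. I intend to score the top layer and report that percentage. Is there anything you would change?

Go ahead as planned. Scoring the top layer misleads when a culture should be one cell thick, because rare positives may be unpolarized cells lying on an intact barrier. Those must be told apart from the sheet in side views.

Your tissue was deliberately grown five layers deep, and its superficial cells are the very ones the drop should reach. Excluding them would discard your target. Choose fields without looking at mCherry, calculate 100 × red surface cells / all surface cells, and report the variation among replicate inserts.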